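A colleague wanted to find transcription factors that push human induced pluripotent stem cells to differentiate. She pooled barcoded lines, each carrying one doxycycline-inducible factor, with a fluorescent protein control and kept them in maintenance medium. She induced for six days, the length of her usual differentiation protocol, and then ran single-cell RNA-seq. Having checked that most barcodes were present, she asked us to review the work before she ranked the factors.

The six-day wait may have removed her best candidates. In mouse ES cells in serum plus LIF, potent factors change expression within 12–24 hours. Their cells then divide less and die more while undifferentiated neighbors multiply. A barcode can remain detectable with too few cells to test.

She should repeat the screen with an early main harvest, provisionally at 24 hours. That timing rests on limited mouse evidence, so it needs calibrating in her human line. She should induce a few known strong and weak factors separately, measure markers, cell counts, and death at 12, 24, 48, and 72 hours, and take the earliest clear response. A later harvest can add slower factors, but it should never cancel early hits.

For ranking, she should omit the screened genes, compute about 50 principal components, and standardize each cell's distance from the control centroid against the controls' own distances. Each factor then gets a Mann–Whitney test against controls at adjusted P < 0.01, with its cell count reported alongside. Factors that dwindle deserve individual retests.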